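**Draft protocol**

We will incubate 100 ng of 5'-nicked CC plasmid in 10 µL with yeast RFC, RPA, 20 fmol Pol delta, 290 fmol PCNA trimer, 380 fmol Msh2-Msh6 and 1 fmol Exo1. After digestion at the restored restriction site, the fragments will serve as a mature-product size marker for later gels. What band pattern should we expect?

**Comments**

Two proteins here call on one pool of PCNA, and sharing a limited partner can cut the output of either. Indeed, this slight excess of Msh2-Msh6 nearly eliminates Pol delta's strand displacement, probably by competing for PCNA and without needing to bind the mispair. The slow, flap-bearing product disappears, and yield recovers only with nuclease.

That misleads anyone who subtracts a polymerase-only background or expects product without nuclease. Your tube contains Exo1, however, and you need only the positions of its bands. Suppressing displacement cannot change the lengths of repaired fragments, so expect both at their normal sizes and proceed as drafted.

1. Assemble and incubate the complete reaction.
2. Stop it, purify the DNA and digest.
3. Confirm both sizes against your usual ladder, and store the rest as marker.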